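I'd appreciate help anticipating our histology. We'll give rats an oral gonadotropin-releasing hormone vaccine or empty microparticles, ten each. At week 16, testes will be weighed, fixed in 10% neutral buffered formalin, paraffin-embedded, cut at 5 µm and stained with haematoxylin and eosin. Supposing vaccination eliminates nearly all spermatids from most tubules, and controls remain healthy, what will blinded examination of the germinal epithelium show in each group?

Formalin followed by paraffin embedding tends to shrink testicular tissue and open clefts in the germinal epithelium, which could resemble degeneration. However, both groups share this artefact, and displaced spermatids remain recognisable. Processing cannot selectively remove them from most tubules, so it will not obscure an effect this large.

Blinded examination should separate the groups readily. Controls will show thick, orderly epithelium with spermatogonia, spermatocytes and abundant round and elongated spermatids, according to stage. Vaccinated rats will show narrower tubules with thin epithelium consisting mainly of Sertoli cells, spermatogonia and some spermatocytes, with few or no spermatids or luminal sperm.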